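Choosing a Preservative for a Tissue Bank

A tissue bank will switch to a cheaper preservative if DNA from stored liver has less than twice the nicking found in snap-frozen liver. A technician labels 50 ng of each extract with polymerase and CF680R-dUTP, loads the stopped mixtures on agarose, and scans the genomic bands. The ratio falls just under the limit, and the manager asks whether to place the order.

The order should wait. CF680R-dUTP stocks contain fluorescent contaminants that travel with genomic DNA, however far ahead the free nucleotide runs. Adding this background to both bands pulls their ratio toward one, so a damaging preservative could pass. Label fresh aliquots and spin each stopped reaction through a P30 gel-filtration column before electrophoresis. Process a no-polymerase control identically and confirm that it is nearly blank. Subtract its intensity, divide by the DNA loaded as measured after cleanup, and base the purchase on the new ratio.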